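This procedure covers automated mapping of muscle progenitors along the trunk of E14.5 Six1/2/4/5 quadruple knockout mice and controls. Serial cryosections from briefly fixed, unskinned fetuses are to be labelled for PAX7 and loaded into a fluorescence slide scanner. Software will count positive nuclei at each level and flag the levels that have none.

1. **Choose the pretreatment on mutant sections before scanning the series.** On neighbouring sections from identically dissected and fixed fetuses, compare citrate (pH 6, 95°C for 15 minutes, 20 minutes of cooling), acetone (−20°C for 10 minutes, 10 minutes of air-drying) and the combination. Bench experience, so far without systematic testing, indicates that acetone reveals cells in this mutant that citrate misses despite working in controls. Software cannot count an unstained cell as positive.
2. **Block in 0.5% Triton with 5% horse serum, and include no-primary slides.** Extra objects matter only if they are nuclear and depend on the antibody.
3. **Inspect the pilot images by eye.** Mutant progenitors really are scarce, so a few false detections can distort the comparison.
4. **Reserve sections for an independent progenitor marker.** A flagged level can be called empty only when that readout agrees.
5. **Commit to one treatment for both genotypes.** Mixing treatments would confound the map. Scan the series with whichever reveals the most specific nuclei, keeping citrate in a tie.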